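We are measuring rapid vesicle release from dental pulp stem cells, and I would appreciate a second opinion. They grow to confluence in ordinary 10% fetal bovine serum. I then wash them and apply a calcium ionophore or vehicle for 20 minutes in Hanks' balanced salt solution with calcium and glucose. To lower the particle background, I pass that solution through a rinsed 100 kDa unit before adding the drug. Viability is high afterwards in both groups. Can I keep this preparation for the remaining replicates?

Yes, you can keep it. Filtration at this cutoff causes trouble when it is applied to serum that must sustain cells for days. The membrane takes away most of the protein, growth factors among it, and division can slow without any warning from a viability stain.

What you are filtering is Hanks' solution. It has no protein to lose, and its salts and glucose pass freely through the membrane. Your cells do all their growing in untreated serum, so a different depletion method would gain you nothing.

Continue with one batch of filtered buffer for both groups, and wash every dish the same way to limit serum carryover. Incubate cell-free blanks containing drug or vehicle, and put them through the same handling as the samples. Clear cells and debris, count particles at fixed instrument settings, and subtract the matching blank. Normalize to cell number and compare the groups across independent cultures. Keep recording viability after stimulation, because damaged cells shed fragments that can be counted as vesicles.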